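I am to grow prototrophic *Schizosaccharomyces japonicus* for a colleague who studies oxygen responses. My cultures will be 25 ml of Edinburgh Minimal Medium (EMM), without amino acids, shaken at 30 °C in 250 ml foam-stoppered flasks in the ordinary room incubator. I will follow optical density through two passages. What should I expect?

The missing amino acids need not trouble me, since a prototroph makes its own.

I do recognise a pairing of organism and medium on which laboratories disagree, and that normally makes another group's growth curve a poor forecast. Without oxygen, this yeast can grow at roughly aerobic rates in sterol-free EMM at 37 °C, but unexplained failure has also been reported. For chamber work, I would check it locally after an anaerobic preculture.

That disagreement arises only when oxygen is absent, though. My shallow cultures will be shaken in room air under porous stoppers, and aerobic work needs no change of medium. I expect ordinary exponential growth and then a plateau in both passages, and will use EMM as planned.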